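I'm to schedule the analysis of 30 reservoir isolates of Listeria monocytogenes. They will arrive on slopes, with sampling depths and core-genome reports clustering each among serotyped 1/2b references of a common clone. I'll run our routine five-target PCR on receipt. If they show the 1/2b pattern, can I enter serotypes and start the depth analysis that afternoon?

A marker key applied to wild isolates gives me pause, because clones outside its validation can share a pattern and swell a category. In surface water, prs plus LMOf2365_2059 alone also comes from a 4b clone lacking LMOf2365_1900, and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. No PCR repeat would reveal them.

But that danger depends on not knowing the clone. Relatedness to serotyped references is what resolves it, and these reports already place every isolate in a familiar 1/2b group, where the key holds. I needn't schedule a confirmation round. I'll read the gel, enter 1/2b and begin that afternoon.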